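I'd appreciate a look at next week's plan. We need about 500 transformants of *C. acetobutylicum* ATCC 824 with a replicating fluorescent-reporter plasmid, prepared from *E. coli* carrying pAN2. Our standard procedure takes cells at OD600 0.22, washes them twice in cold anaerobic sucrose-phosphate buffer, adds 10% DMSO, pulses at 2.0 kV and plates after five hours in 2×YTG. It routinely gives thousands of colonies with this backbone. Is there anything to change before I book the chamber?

No, book it and use your standard procedure. Yield becomes a concern in this strain when someone needs many clones but harvests near OD600 1.1, washes once and recovers for only one to three hours. That person should try early harvest, two washes, DMSO and long recovery together, which can raise yield by a few thousand times, with results that vary by lab. Your procedure already has all four, and it supplies more colonies than you need.

Start overnight dilutions the evening before, and inoculate the main culture from one that is still growing well. Collect it at your usual density, do both washes and add the DMSO. Pulse with the methylated reporter plasmid, then give the cells their five hours at 37°C. Book a slot long enough to cover that recovery and the plating afterward.

Spread a few dilutions on selective clostridial growth medium so that the colonies are well separated, with enough plates to provide 500. Then pick your clones and move on to the fluorescence measurements.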